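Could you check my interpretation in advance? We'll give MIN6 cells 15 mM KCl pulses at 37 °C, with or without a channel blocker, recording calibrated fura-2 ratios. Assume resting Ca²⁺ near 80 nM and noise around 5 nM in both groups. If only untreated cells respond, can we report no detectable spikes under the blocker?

You would be interpreting a flat trace under a drug that reduces entry. That can mislead when there is room for a substantial spike between the resting level and the bottom of the indicator's range. Such a gap probably explains why RCaMP, with a Kd near 1 μM, can miss persisting spikes in H89-treated MIN6 cells, where a high-affinity indicator such as YC-Nano50 is needed in parallel dishes.

Your measurement has no such gap. Fura-2's Kd is roughly 200 nM, so at rest it is responsive and far from saturated. Even a 50 nM rise would be ten times your noise. Go ahead with fura-2 alone, and report no detectable whole-cell spikes if the treated traces stay flat.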